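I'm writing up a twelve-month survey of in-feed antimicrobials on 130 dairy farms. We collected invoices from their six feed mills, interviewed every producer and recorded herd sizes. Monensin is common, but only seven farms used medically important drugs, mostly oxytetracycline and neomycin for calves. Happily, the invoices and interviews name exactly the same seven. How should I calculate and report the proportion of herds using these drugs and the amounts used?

Treat seven as a minimum. Veterinarians sell premixes that never reach a mill invoice, and producers may forget brief treatments or not regard them as medicated feed. Your sources could agree perfectly while missing roughly half the users.

1. Put most of your effort into getting prescriptions and sales records from every practice serving all 130 farms. Include handwritten prescriptions and earlier ones still in force. Ask producers specifically about outbreaks and veterinary products added to feed or milk.

2. Assign each prescription to a mill delivery, a veterinary sale or no purchase. Never call one unfilled before checking clinic sales.

3. Work backward from deliveries too, since some lack prescriptions. Count every herd with a purchase or reported use, divide by 130, and list unfilled prescriptions separately.

4. Calculate grams of drug as kilograms of feed × mg/kg ÷ 1000. Where feed quantity is missing, use animals × treatment days × daily intake. Assume 2% of body weight for total dry matter, 2 kg for calf feed, or 15 g of milk replacer powder per kilogram of body weight. Prorate to your twelve months and divide by cow-years.

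5. Confirm that durations are actual treatment days, since they may be validity periods. Establish whether animal numbers mean those present or those raised annually, and ask producers to fill gaps.

6. Compare sources using Lin's concordance coefficient and Bland–Altman plots, examining medically important drugs separately. Monensin will dominate your totals, which may barely move.

If the practices decline, write: "At least seven herds used these drugs in feed. Invoices and interviews agreed, but both may miss direct veterinary supplies." Do not double the count, because evidence for the size of the gap is thin and only your own matching can establish it here. Also state that purchases do not prove administration.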